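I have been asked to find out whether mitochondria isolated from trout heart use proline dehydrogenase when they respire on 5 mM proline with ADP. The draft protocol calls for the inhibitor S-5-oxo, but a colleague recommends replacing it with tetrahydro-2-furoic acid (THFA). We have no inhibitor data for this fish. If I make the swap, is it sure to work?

No. THFA works in isolated mouse liver and kidney mitochondria, but I cannot assume that for trout. Staying with S-5-oxo alone risks a false negative: on 5 mM proline, a 10 mM dose slows mouse liver mitochondria but not detectably kidney ones, although both use the enzyme.

I will start by titrating THFA up to 10 mM against vehicle, with a succinate-only run to catch nonspecific inhibition. If respiration holds steady, I will assay the enzyme, and count the result against its involvement only if THFA blocks it nearly completely under the same conditions.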